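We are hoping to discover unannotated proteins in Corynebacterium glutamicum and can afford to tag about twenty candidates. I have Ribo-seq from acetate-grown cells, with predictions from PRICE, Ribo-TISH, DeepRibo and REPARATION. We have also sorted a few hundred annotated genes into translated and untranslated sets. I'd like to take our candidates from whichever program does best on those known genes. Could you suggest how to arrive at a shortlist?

The standard shortcut is to rank programs by how many known stop codons they hit, but that rewards calls containing only a gene's tail. Ribo-TISH and PRICE often produce these nested fragments in bacteria, so you could choose a program that rarely delivers a whole ORF. I would proceed as follows.

1. Require 70% reciprocal overlap of coding regions. Run `bedtools intersect -u -s -f 0.7 -r -a positives.bed -b program.bed | wc -l` and divide by the size of your translated set. This choice matters most.

2. Get the same fraction at 0.01 and 0.9, as 70% is simply a working convention. A fragment-prone program can lose most of its apparent sensitivity between 1% and 70%. Confirm the cause by viewing the genes that drop out.

3. Because tags must be in frame, additionally require a shared stop for your final ranking.

4. Score the untranslated set identically. The unmatched fraction is specificity, which exposes programs that call nearly everything.

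Draw candidates from a program with stable sensitivity and good specificity. This scoring does not validate the new ORFs or their exact starts, so examine each one's read coverage before ordering primers.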